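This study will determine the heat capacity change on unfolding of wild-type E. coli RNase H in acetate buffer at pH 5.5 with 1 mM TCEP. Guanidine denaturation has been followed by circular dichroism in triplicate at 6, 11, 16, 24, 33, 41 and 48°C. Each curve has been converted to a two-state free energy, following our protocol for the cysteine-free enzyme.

The primary fit will cover 16–48°C, using ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, with ΔHs the enthalpy at the most stable temperature, Ts. Unlike the cysteine-free enzyme, the wild type shows an apparent stability plateau below 15°C despite reductant, so fitting everything would understate ΔCp.

The 6 and 11°C values will be reported against the extrapolated curve and will remain excluded if they deviate systematically beyond replicate and prediction uncertainty. We will verify that ΔCp increases and then stabilizes as the coldest temperatures are successively removed.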